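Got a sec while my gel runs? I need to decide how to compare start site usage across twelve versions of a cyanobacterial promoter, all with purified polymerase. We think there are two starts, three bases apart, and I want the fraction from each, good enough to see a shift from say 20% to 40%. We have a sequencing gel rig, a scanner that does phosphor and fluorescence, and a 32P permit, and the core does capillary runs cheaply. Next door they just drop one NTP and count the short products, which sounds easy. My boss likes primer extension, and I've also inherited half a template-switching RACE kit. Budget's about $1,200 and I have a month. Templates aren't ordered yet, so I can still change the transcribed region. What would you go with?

I'd use primer extension with a 6-FAM primer and the core's capillary runs. It easily resolves three bases, should show a 20% to 40% shift, and ought to fit your budget.

- Keep the native sequence through about +20, since it can influence start choice, then add a common tail with a primer site 80 to 100 bases downstream.
- Try 10 nM template, 50 nM holoenzyme and 200 µM of each NTP for 15 minutes at 30 °C. Keep NTP concentrations fixed, because they shift start usage.
- Treat with DNase, clean up, and extend 1 to 2 pmol of primer with a thermostable reverse transcriptase at 50 °C.
- Divide each peak area by the sum of both, using three independent reactions per promoter.

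Pilot one promoter first, with a no-polymerase control and a few dilutions to avoid saturated peaks. Capillary sizing can be off by a few bases, so assign starts against a sequencing ladder made with the same labeled primer. If the signal is weak, switch to a 32P primer and your gel rig.

Dropping an NTP is quicker once validated and suits larger screens, but abortive products and readthrough can masquerade as starts. If the missing base is needed again three positions after the first stop, RNA from your downstream start that leaks through will match the upstream product's length and inflate its share, so you'd need to avoid that spacing or verify the 5′ ends. Save the RACE kit for identifying unexpected ends, since template switching favors some 5′ bases and would skew your fractions.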